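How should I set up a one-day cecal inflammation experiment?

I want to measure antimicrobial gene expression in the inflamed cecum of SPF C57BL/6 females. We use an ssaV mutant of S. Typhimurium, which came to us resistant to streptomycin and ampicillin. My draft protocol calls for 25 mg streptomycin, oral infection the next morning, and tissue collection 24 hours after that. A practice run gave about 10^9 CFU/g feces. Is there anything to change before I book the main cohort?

Best answer: Change the pretreatment to ampicillin. Your ssaV mutant lacks SPI-2 function, and after streptomycin such strains can fill the gut while leaving it barely inflamed at 24 hours. SPI-1 drives early colitis, but having it intact is no guarantee, so your plate counts cannot tell you whether you will be collecting inflamed tissue. The two drugs leave different resident communities, and day-one lipocalin-2 can be roughly a hundred times higher after ampicillin.

Your strain is already resistant, so residual drug should not suppress it. Gavage each mouse once with 20 mg ampicillin sodium salt in 50 µL sterile water, then give 5 × 10^7 CFU orally 24 hours later. Pretreat the uninfected controls identically.

The evidence is limited and colonies vary, so try a few mice first. Fecal lipocalin-2 should be low or undetectable just before infection and well above 200 ng/g a day later, with counts still near 10^9 CFU/g. Confirm colitis in cecal sections, and then book your cohort.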